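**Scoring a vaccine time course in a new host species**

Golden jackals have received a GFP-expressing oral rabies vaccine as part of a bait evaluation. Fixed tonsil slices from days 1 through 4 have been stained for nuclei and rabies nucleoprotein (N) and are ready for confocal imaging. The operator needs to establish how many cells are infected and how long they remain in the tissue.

**Likely trouble.** Counting green or double-positive cells assumes that GFP stays visible. In fox tonsils it matches N on day 1, but from day 2 some cells rich in N lack fluorescence from the reporter. Late counts then come out too low. That evidence is qualitative and may not transfer to jackals, so compare the markers on every sampling day.

**Action.**

1. Search for foci in the N channel.
2. Set a cytoplasmic N threshold using unvaccinated jackal tissue and slices given secondary antibody alone.
3. Score every nucleated cell above it as infected, and note its GFP status afterward.
4. Divide the total by all the volume searched, including empty regions.
5. Calculate f, the share of N-positive cells without GFP. A double-positive rule would retain only 1 − f of the count.

**Interpretation.** If green cells dwindle while N counts hold, suspect reporter loss. If both markers are absent, do not conclude that vaccination failed, because some carnivores seroconvert with little or no tonsil staining.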